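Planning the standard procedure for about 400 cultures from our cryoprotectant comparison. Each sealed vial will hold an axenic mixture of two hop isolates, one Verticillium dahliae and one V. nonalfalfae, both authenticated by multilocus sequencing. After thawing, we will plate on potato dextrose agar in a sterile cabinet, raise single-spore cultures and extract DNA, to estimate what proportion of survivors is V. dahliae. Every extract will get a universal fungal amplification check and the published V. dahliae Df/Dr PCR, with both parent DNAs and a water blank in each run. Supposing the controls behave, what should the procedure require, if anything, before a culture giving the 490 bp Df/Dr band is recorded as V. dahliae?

Your band has to distinguish only two organisms, both already identified by sequencing. The main specificity concern with a V. dahliae marker is that the hybrid V. longisporum includes lineages carrying V. dahliae sequences. That would matter for unknown field isolates, but it has no plausible route into a sealed axenic mixture plated in a sterile cabinet. The relevant cross-reaction would be with your own V. nonalfalfae, which you test in every run.

The survivors do differ from the parent controls in having been mixed, frozen and regrown. Freezing will not realistically create matching primer sites in the other species, and a stable hybrid arising in the vial is too remote a possibility to shift your proportion. A mixed colony would score as V. dahliae, but single-spore isolation already addresses that.

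As for faults across a whole run, contaminated PCR reagents should appear in the water blank and the negative parent, while a failed reaction mix would lose the positive parent's band. A poor individual extract could pass for V. nonalfalfae, which is what your universal amplification check guards against. Occasional transfer between tubes remains possible, as in any PCR, but nothing here makes it unusually likely.

Require nothing further. When the controls behave and the extract passes the universal check, record a single-spore culture giving the 490 bp band as V. dahliae. I am very confident of that call within this two-isolate system.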